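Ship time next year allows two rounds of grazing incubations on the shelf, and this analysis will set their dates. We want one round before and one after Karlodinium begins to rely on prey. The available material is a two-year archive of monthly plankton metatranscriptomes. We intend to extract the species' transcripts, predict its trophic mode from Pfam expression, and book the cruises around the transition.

Cruise dates will rest only on a transition that appears under two reference databases. Extracting a species' transcripts recovers just those resembling its reference, and the classifier treats the remainder as switched off. A single database could send us to sea for an artefact that looks stable across cutoffs and read depths.

After checking coverage and overlap in source transcriptomes, we will search the proteins against EukProt and PhyloDB separately. Both searches will retain best hits above a provisional 90% identity. Profiles that satisfy the model's completeness requirement will be restricted to its features, with missing values set to zero, and scaled using the training parameters. The two resulting timelines will be drawn together, with unclassifiable months left blank.

For every bin, we will also chart KEGG pathway totals in transcripts per million. A credible move toward feeding should be accompanied by more digestive expression relative to photosynthesis and carbon fixation, although only the incubations can establish ingestion.

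If both timelines and the pathways indicate the same window, the cruises will bracket it. Otherwise, we will treat the timing as unknown and sample two contrasting seasons.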